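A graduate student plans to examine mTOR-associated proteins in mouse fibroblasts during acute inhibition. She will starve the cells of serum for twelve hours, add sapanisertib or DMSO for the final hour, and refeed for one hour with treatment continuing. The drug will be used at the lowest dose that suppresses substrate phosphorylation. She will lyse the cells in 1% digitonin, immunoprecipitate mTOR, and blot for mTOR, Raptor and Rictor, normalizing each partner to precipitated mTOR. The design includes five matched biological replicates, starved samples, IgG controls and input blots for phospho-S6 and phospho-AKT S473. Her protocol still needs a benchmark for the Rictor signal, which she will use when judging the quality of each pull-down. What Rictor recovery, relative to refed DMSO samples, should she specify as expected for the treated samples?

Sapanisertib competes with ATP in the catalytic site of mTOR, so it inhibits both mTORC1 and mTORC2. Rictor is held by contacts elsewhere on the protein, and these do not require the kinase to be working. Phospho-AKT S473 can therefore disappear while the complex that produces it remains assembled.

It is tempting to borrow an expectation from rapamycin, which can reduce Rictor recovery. The question is whether the two drugs engage mTOR in the same way. Rapamycin docks FKBP12 onto the kinase, and that added bulk could disturb how partners bind or how well they survive extraction. Lower Rictor recovery would be a real concern if she were using everolimus or another drug that recruits FKBP12. Sapanisertib simply occupies the ATP pocket, so the analogy gives her no grounds for predicting a loss.

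Refeeding might itself change the association, but her reference samples are refed too. Any general loss in digitonin also applies to both arms, and normalizing to precipitated mTOR accounts for differences in capture. If she wrote a large drop into the protocol, she could end up accepting a damaged preparation as a drug effect.

She should go ahead with an expected Rictor recovery of about 100% of refed DMSO, allowing for ordinary replicate variation. The input blots will show whether the drug worked, while mTOR capture and the IgG lanes will help her judge any sample that falls outside that range.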